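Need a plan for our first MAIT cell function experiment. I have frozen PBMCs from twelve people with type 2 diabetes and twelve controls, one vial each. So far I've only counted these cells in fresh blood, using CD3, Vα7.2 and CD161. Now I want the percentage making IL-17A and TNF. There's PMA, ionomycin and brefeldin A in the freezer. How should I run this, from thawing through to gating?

Use a short stimulation, because activation can lower surface CD161, CD3 and Vα7.2. Practice on spare PBMCs first, then run batches containing equal numbers of patients and controls.

1. Thaw into warm RPMI with 10% FBS and 50 µg/mL DNase I, wash, and rest overnight at 2 million cells/mL.
2. Plate 1 to 2 million cells per well, with stimulated and unstimulated wells for each donor.
3. Stimulate for four to five hours at 37°C with 25 to 50 ng/mL PMA and 1 µg/mL ionomycin. Include 5 µg/mL brefeldin A in all wells.
4. Apply fixable viability dye and Fc block, then stain CD3, Vα7.2, CD4 and CD8.
5. Fix, permeabilize, and stain CD161, IL-17A and TNF, giving IL-17A a bright fluorochrome. CD161 appears to be internalized on stimulation, so surface staining can miss responders. Clone DX12 works after Foxp3 buffers, but validate other combinations.
6. Gate lymphocytes, singlets, live CD3+ cells, then Vα7.2+ CD161-high cells. Set cytokine gates using unstimulated wells.

Expect abundant TNF but only a few percent IL-17A+ at most. Aim for at least 2,000 MAIT events and acquire the whole sample, since numbers can be lower in diabetes.

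CD161 recovery may be partial, so in the pilot, compare MAIT frequency with and without stimulation, staining CD161 either before fixation or after permeabilization. Both orders should agree in unstimulated cells. If the frequency still falls appreciably with stimulation, reduce the PMA or shorten the incubation. MR1 tetramer loaded with 5-OP-RU is an alternative if CD161 separates poorly, although TCR downregulation affects it too.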